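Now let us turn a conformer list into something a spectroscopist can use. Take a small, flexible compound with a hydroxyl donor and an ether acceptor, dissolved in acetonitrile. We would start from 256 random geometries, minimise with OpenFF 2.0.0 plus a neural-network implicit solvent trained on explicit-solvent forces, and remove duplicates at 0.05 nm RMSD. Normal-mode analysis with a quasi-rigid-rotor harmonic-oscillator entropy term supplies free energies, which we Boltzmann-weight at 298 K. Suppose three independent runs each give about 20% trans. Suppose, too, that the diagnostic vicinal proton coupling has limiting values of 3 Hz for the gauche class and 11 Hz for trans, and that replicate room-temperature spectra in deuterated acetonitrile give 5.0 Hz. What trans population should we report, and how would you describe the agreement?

Rapid interconversion averages the coupling, so we obtain a trans fraction of (5.0 − 3)/(11 − 3) = 0.25. Our calculated 20% predicts 4.6 Hz. We might ask whether the implicit solvent and minimised structures distort the populations, since repeated runs would share that bias. The spectrum checks this independently, however, and moving from 20% to 25% requires only about 0.7 kJ/mol, well within ordinary force-field error. The 0.4 Hz gap is also comparable to the usual uncertainty in limiting couplings. We therefore report 25% trans from NMR against 20% calculated, which is good agreement, with gauche clearly favoured in acetonitrile.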